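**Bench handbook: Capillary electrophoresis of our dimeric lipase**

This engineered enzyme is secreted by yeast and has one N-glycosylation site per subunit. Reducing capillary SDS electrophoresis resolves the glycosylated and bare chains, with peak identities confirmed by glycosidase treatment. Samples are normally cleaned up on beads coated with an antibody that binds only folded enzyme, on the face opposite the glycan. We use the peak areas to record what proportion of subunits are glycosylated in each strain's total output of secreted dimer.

1. **Decide which population the record concerns.** Bead-purified values are right for experiments that use bead-purified enzyme. A strain's total dimer output requires tag capture and size exclusion. An antibody that needs a particular fold or glycan can enrich well-glycosylated molecules, adding on the order of 20 percentage points or more to occupancy. A site on the opposite face is still vulnerable, and the selection happens before any instrument sees the sample.

2. **Ferment a His-tagged version at least twice, independently.** Repeat injections cannot show how much productions vary.

3. **Share each supernatant between antibody beads and nickel resin.** Starting from one harvest isolates the effect of purification. Bead replicates alone can agree closely while all being biased.

4. **Take the dimer peak from a size exclusion run of the nickel eluate.** The tag also recovers free subunits and aggregates, which become indistinguishable from dimer subunits after denaturation. Inspect the pool on a native gel, treating it as evidence of size only.

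5. **Reduce and run both preparations under matching conditions.** Calculate occupancy as glycosylated peak area / (glycosylated area + bare area). With one site per chain, this ratio is site-specific.

6. **Weigh the difference between purifications against the scatter between fermentations.** A consistent, larger gap points to selective capture. Variants with additional sites need peptide measurements, because a combined value can conceal one affected site.

7. **Test unbound dimers if you need confirmation.** When the beads take a fraction f of the dimers, total occupancy should be f × bound occupancy + (1 − f) × unbound occupancy. A mismatch suggests losses or measurement error.

8. **Enter the tag-purified value in the strain record, and write the route on every trace.** This value covers secreted dimer and excludes enzyme degraded within the cell.

9. **Mark older entries as antibody-bound, noting that total vacancy may be much greater.** Do not recalculate them. The size of the bias is poorly established, and an antibody blocked by a glycan could push it the other way.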